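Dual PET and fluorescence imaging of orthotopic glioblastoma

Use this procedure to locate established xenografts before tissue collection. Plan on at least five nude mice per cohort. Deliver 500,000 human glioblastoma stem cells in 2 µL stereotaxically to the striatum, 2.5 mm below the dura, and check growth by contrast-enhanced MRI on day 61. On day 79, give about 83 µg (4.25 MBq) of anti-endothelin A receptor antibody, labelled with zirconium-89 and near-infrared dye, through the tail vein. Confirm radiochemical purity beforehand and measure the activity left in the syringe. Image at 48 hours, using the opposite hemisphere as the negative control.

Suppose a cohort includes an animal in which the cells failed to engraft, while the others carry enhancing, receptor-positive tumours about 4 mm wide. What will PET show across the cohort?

I start with what separates the two hemispheres besides tumour: only one received a needle. If that track still leaked, antibody could collect there, and the untouched side would not cancel it. But barrier leakage from a fine needle generally resolves over days to a few weeks, and the antibody goes in on day 79. What remains should be a thin glial scar. A track roughly 0.5 mm wide and 2.5 mm long occupies about 0.5 mm³, against about 34 mm³ for a 4 mm tumour. Blurred by PET resolution of 1–2 mm, it would need intense uptake to resemble a tumour, which a healed scar is unlikely to provide. The day 61 MRI also offers a check for persistent leakage.

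I also wonder about the burr hole, since released zirconium-89 seeks bone. With a pure, stable conjugate at 48 hours and long-settled bone, I would expect at most a faint superficial signal, distinguishable from the striatum on co-registered images.

The difference that really does not cancel is vascular permeability in the tumours. They enhance, so even an irrelevant antibody would enter them more readily than it enters the opposite hemisphere. That could account for a substantial share of their signal, and a claim of receptor specificity would need an isotype or blocking control. For locating tumours, however, leakage and binding work in the same direction.

I therefore expect clear focal uptake in the implanted striatum of each tumour-bearing mouse, matching the MRI lesion and well above the opposite side, although partial-volume effects will understate its concentration. The mouse without engraftment should show low, essentially symmetrical brain activity, with a side-to-side ratio near one and no tumour-like focus. All animals will show the usual blood-pool and liver activity. The procedure should distinguish the failed graft as written.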